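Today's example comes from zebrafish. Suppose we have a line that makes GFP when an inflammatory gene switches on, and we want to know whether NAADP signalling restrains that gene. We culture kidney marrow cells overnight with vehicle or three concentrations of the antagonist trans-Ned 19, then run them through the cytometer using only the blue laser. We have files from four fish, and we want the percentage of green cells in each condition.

A hasty analysis would credit the gene with light that came from the drug. Trans-Ned 19 is fluorescent, and although we think of it as UV-excited, it can show up in the GFP detector with the UV laser off. Draw your boundary on vehicle cells, and more nonexpressing cells may drift over it with each step in concentration. All four fish would agree, because all four cultures received the same drug.

So take marrow from fish without the transgene as well. Give it vehicle and all three concentrations, with the same incubation, washes and instrument settings. Find the 99.5th percentile of green fluorescence in each tube. You now have four boundaries, and each belongs only to the reporter cells that received that treatment. If you also want brightness, subtract the corresponding negative median in linear units.

Will this matter in fish cells on our machine? The observation comes from a single laboratory, so we check by overlaying the nontransgenic histograms. Only if they stay put across the concentrations may we use one boundary for everything.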